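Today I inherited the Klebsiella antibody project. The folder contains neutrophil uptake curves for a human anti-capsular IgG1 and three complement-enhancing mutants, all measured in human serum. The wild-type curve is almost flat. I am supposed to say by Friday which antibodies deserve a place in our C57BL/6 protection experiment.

Uptake depends on whose complement is present, and a wild-type human IgG1 that looks inactive in human serum can work in mouse serum and protect mice. These curves could therefore oversell the mutants. I will titrate all four antibodies with human neutrophils in 2.5% C57BL/6 serum beside human serum, each with its own heat-inactivated control (56°C, 30 minutes). The mouse curves will guide my selection. The evidence is narrow and pneumococcal, so I will check it for Klebsiella by giving mice the parent at the mutant's dose and threefold higher.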